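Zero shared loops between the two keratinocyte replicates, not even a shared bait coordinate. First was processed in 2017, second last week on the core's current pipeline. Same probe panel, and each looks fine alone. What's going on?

Almost certainly the two files use different coordinates, most likely different genome builds, such as hg19 in 2017 and hg38 now if these are human cells. The same panel must give the same baits, so biology or a poor library can't explain this.

Look up three or four baits by gene name in both files. Offsets that vary between loci mean different builds, which the chromosome lengths in the BAM headers will confirm. Identical numbers point to naming, such as chr1 versus 1, or a broken join. A constant difference of one or a few bases means different start or cut-site conventions. Intervals that overlap but differ in width suggest bins versus restriction fragments, or a different digest file.

The best fix is to run the 2017 FASTQs through the current pipeline with the same reference, digest, bait map and caller settings, which also removes software differences. Ask the core to confirm that its bait map matches its reference build. If the FASTQs are gone, extract reads from the old BAM. With only calls left, lift over both anchors, assign them to the current fragments and compare by overlap.

Afterwards, nearly all baits should match, but expect only partial exact loop overlap, often well under half, because sparse counts shift calls between nearby fragments. Comparing scores and bait profiles, and matching each bait's calls within about 20 kb, is a fairer test of agreement. Overlap varies between callers and labs, so check that tolerance against the distances between nearest calls in your two replicates.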